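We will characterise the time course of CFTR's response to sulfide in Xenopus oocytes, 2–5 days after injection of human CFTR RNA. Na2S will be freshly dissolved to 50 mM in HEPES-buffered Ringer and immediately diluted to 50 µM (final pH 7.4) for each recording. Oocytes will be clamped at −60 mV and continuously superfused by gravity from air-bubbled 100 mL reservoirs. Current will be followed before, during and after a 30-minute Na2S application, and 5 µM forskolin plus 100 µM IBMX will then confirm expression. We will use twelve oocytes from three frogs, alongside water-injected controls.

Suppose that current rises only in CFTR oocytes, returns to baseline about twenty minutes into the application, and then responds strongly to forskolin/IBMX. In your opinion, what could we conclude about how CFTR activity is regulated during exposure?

A current that fades during continued application suggests adaptation, but only if the oocyte is still receiving the dose. With a pKa near 7, roughly a quarter to a third of your sulfide is dissolved H2S at pH 7.4. Bubbling air strips that gas out, and HS⁻ immediately replenishes it, so the whole pool drains, with oxidation adding to the loss.

As a rough estimate, 100 mL of air per minute through 100 mL of solution gives a half-life of five to ten minutes, shortening as the reservoir empties. By twenty minutes you could have only a few micromolar to about 12 µM left, which is ample loss to explain the decline. Fresh preparation fixes only the starting dose, and continuous superfusion just delivers the depleted solution.

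The water-injected controls support a CFTR-dependent current, and the forskolin/IBMX response argues against channel rundown or a failing oocyte. Neither distinguishes adaptation from loss of the stimulus.

You could conclude that sulfide reversibly stimulates CFTR, but not that CFTR desensitises or is switched off by feedback during exposure. The return to baseline most likely reflects sulfide disappearing from the reservoir. I would deliver it unbubbled from a gas-tight syringe or collapsible bag through low-permeability tubing, and measure sulfide at the chamber throughout, for example by the methylene blue assay. As a quick check, switch to newly made 50 µM sulfide once the current has faded, since a renewed response would point to depletion. Only a decline at a verified steady concentration would show regulation.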